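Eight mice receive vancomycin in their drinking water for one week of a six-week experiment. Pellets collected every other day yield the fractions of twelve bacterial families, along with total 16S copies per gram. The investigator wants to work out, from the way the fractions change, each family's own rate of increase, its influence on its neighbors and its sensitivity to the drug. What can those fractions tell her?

Let abundances x follow Lotka-Volterra dynamics under treatment u:

d log xᵢ/dt = gᵢ + ΣⱼAᵢⱼxⱼ + Bᵢu

Sequencing observes pᵢ = xᵢ/N, where N is total load, scaled to average 1. Substitute xⱼ = Npⱼ and subtract the equation for a reference family D:

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + N Σⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u

Using fractions alone imposes N = 1, discarding (N − 1)Σⱼ(Aᵢⱼ − A_Dj)pⱼ. Only A appears endangered. However, Σⱼpⱼ = 1, so adding a constant to a growth rate and subtracting it across that interaction row changes no prediction. The regression penalty decides the split, and the intercept may also absorb the discarded term, though that explanation is untested.

She should therefore calculate Var(N). Around 1 or higher, she should not interpret relative growth rates, which can lose all correspondence with absolute estimates. Interactions generally correspond fairly well, and treatment effects most closely.

That ordering and threshold are thinly supported observations that the algebra does not prove. To test them, she can fit both equations by ridge, subtract D's coefficients from the absolute results, and correlate g, A and B separately.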